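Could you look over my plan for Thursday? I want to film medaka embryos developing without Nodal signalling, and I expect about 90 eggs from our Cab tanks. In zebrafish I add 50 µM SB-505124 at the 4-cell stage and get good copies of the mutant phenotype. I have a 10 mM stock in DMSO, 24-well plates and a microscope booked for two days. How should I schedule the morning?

Most people would reuse the 4-cell start, but medaka given SB-505124 before the blastula stage can be expected to disintegrate. Keep your eggs drug-free at 28 °C, chorions on, until they look like blastulae (stages 10–11, roughly 6–8 hours after fertilization). Then, before gastrulation, add 0.75 µL of stock per mL and leave it in. That gives 7.5 µM, enough for missing somites, severe nervous system defects and frequent cyclopia. The evidence comes from one strain, so include DMSO-treated siblings and count disintegration separately from defects.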